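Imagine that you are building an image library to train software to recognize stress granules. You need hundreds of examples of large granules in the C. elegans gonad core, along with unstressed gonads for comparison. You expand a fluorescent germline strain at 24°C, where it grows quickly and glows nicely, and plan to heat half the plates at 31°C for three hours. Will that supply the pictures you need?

It probably will not. Worms that grow up at 24°C mostly answer heat with small core granules or none, so your software would have few large ones to learn from. Their oocyte granules and heat-shock reporter response look normal, which makes the trouble easy to miss. Rear the animals at 20°C from the moment they hatch, using a marker that remains visible there, such as a TIAR-1 knock-in. Then most heated cores should provide examples. The evidence is slim, so try one plate from each temperature before collecting the library.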